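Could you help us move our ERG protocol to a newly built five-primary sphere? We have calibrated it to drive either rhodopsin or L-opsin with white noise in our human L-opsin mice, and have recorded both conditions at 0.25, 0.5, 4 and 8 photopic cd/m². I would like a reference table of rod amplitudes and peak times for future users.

A quick table could list false rod values at 4 and 8 cd/m². Between about 2.5 and 10 cd/m², rhodopsin modulation can evoke a mirrored cone response of nearly undiminished size, which fools peak finders.

Establish polarity first. Cross-correlate with pigment excitation, because a single primary may run in counterphase. Overlay each result on your dimmest rod waveform and the corresponding L-opsin waveform with its sign reversed. Tabulate rod-like levels only, and display mirrored ones separately as recorded. Findings vary between laboratories, so verify the reversal on your sphere with those overlays.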